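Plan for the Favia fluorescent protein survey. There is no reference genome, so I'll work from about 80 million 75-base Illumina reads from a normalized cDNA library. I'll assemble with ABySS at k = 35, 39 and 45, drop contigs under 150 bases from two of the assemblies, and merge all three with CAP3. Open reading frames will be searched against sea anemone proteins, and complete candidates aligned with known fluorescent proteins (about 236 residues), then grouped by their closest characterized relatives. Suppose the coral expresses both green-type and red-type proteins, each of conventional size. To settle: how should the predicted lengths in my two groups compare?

The two groups should have about the same predicted length, roughly 220 to 240 residues, close to the 236-residue references. Individual sequences may differ by a few residues, mostly at the ends, but length should not separate green from red.

Both types use the same eleven-stranded beta barrel, with a chromophore formed from three residues on the central helix. Red emission comes from extra chemistry that extends the chromophore's conjugation, governed by those residues and their neighbours, and needs no additional domain. In the Kaede-like red proteins typical of this kind of coral, the backbone is cleaved beside the chromophore, but that happens after translation and does not shorten the open reading frame. Each complete coding sequence should therefore be roughly 700 bases long.

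Could an ABySS misjoin make one group look longer? It would have to add sequence in frame, either within the coding region or in place of its normal start or stop, and do so in enough candidates to shift the group. A misjoin in an untranslated region would leave the protein length alone. The likeliest mix-up is between similar fluorescent protein paralogs, and joining those at matching positions gives a chimera of ordinary length. Both groups also pass through the same pipeline, with no reason for extensions to favour one colour. A rare extended contig would stand out in the planned alignment, so assembly error does not change the expectation.

The 150-base cutoff is far below the size of a full coding sequence, and comparing only complete candidates keeps fragments from pulling either average down. I expect two overlapping sets of lengths, with the green and red groups distinguished by their sequences and closest characterized relatives.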